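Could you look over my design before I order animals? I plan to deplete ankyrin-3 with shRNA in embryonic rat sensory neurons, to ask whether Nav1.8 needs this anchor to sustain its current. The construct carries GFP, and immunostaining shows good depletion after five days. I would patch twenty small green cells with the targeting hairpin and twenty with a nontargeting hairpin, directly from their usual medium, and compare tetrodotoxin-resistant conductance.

Add a sensitizing step, or successful knockdown may appear to do nothing. Whether you remove ankyrin-3 or displace the channel with a peptide, conductance falls measurably only in sensitized or injured neurons. The likely reason is that protein kinase A delivers additional channels to the membrane, and ankyrin keeps them from being internalized.

1. Let depletion develop for your five days.
2. Split each hairpin into a large stimulated group and a smaller resting group.
3. Stimulate one coverslip at a time with 250 µM 8-Br-cAMP at 37°C for 30 minutes, immediately before patching.
4. Record cells under 30 µm in 500 nM tetrodotoxin, alternating hairpins within equally brief sessions.
5. Verify that stimulation increased conductance with the nontargeting hairpin. The resistant component may gain only 20–50%, so pilot this on total sodium current.
6. Compare the two stimulated groups, accounting for culture.

Expect lower conductance with knockdown after stimulation and no clear difference at rest. This pattern rests on little published work, and your resting groups will test it.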